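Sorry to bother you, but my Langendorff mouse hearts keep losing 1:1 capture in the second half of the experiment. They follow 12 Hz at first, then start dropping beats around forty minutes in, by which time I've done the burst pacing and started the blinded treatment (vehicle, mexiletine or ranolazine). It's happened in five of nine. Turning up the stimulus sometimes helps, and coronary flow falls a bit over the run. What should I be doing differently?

I suspect rundown is raising the pacing threshold, compounded by drug, since both mexiletine and ranolazine reduce excitability at fast rates.

1. Run two or three untreated hearts through the full protocol. Failure there implicates the preparation. Also have a colleague check whether your failures include vehicle hearts, keeping you blinded.

2. Protect flow with freshly filtered, well gassed buffer, clean lines and a bubble trap. Confirm 70 to 80 mmHg and 37 °C at the heart.

3. Clean and reseat the electrodes. Allow five minutes after bursts, remeasure threshold before and after treatment, and pace at twice threshold.

If stronger stimuli fail, suspect refractoriness (or AV block with atrial pacing) and use 10 Hz throughout, provided it exceeds sinus rate. Record capture loss as an outcome, since excluding those hearts could hide a drug effect.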